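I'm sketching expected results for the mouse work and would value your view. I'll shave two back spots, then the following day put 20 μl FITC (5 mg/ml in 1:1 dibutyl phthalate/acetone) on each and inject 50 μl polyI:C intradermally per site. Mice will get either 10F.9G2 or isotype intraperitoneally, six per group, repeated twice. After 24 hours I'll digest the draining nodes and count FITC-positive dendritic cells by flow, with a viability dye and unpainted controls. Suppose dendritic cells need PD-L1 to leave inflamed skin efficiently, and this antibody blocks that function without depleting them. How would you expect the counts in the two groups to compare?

Let's follow a dermal dendritic cell. It has had a day to settle after shaving when solvent and FITC arrive and label it. PolyI:C then triggers interferon and other inflammatory signals, and over the next few hours it raises PD-L1 and CCR7, crawls to a lymphatic and leaves. By 24 hours many such cells are in the node, still fluorescent, although most of the slower Langerhans cells have yet to arrive.

We might worry that the paint is itself a stimulus, since dibutyl phthalate and FITC irritate, sensitize and mobilize these cells. But both groups get the same paint, and our premise concerns exit from inflamed skin. To erase the difference, the paint would have to drive a PD-L1-independent route strong enough to swamp the response to polyI:C, and nothing here suggests that. A full hypersensitivity reaction also needs prior sensitization. We simply describe the result as applying to skin given both stimuli.

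Next we ask whether the antibody reaches our cell before it leaves. Intraperitoneal IgG enters the circulation within hours and leaks readily into inflamed skin, while emigration builds over many hours. Dosing at or, preferably, some hours before painting should cover most of that period.

Finally, our cell could be confused with a node resident that picked up free FITC from lymph. That would narrow the gap, but such cells are generally dimmer, and gating on FITC-bright, MHC-II-high migratory cells should keep their contribution small.

So we expect fewer FITC-positive dendritic cells in the draining nodes with 10F.9G2 than with isotype, probably a partial reduction that stays above the unpainted background. We should compare absolute numbers of live cells per node, because polyI:C and PD-L1 blockade can change node cellularity and distort percentages.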